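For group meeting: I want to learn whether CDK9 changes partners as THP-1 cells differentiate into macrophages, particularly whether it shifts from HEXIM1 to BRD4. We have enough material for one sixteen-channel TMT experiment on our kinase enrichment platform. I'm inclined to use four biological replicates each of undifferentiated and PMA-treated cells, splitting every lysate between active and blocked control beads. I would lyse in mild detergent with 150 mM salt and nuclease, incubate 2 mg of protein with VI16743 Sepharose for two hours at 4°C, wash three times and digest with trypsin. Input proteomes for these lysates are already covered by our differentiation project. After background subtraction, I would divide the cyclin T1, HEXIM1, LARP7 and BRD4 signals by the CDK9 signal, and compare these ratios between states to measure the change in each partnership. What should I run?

Our ratios only mean something if the complexes survive lysis, and HEXIM1 and LARP7 are held with CDK9 by 7SK RNA. If our nuclease is Benzonase or anything else that cuts RNA, we will probably dismantle that particle in both states. HEXIM1 would leave in the flow-through, and the freed CDK9 and cyclin T1 could bind BRD4 during the two-hour incubation. We could erase a real switch while still seeing excellent CDK9 recovery. Simply omitting nuclease is unattractive, though, because at 150 mM salt much of the chromatin-bound BRD4 complex may go into the pellet.

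We also have to consider how each protein reaches the beads. VI16743 captures many kinases, so BRD4 could arrive with another one, or bind the ligand directly, as bromodomains do with some kinase inhibitors. We don't know that it does here, but blocked beads lack the ligand and would not reveal either route. Dividing by CDK9 could then turn a change in BRD4 abundance into an apparent change of partner. Our input proteomes would flag the abundance change without telling us which BRD4 was attached to CDK9.

Other concerns look smaller. Differences in CDK9 expression or capture are largely handled by the ratio, with cyclin T1 as a useful reference. TMT compression should mostly shrink differences, and four replicates per state are reasonable for a substantial shift. Weak partners may wash off, so missing BRD4 would be inconclusive.

We should keep the sixteen-channel layout, but replace the nuclease with RNase-free DNase I plus RNase inhibitor, supplying the magnesium and calcium it needs. In place of blocked beads, we should use active beads with lysate pretreated with a selective CDK9 competitor, such as 1 µM NVP-2, giving the paired half DMSO. We then calculate the ratios from the signal lost on competition, and call a switch only if competed HEXIM1 and LARP7 fall while competed BRD4 rises relative to CDK9.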